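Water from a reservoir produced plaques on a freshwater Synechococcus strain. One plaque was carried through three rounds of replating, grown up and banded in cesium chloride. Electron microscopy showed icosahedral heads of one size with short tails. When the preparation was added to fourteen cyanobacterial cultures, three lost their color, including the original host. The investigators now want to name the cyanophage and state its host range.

Begin with how a culture clears. If the tube holds phage A, with host set H(A), and phage B, with host set H(B), it can lyse the union H(A) ∪ H(B). A single phage with that whole range would give the same table. Clearing therefore cannot count phages.

Purification does not settle the count either. Replating isolates A only if it separates from B, banding requires different densities, and microscopy requires different appearances. A similar-looking pair that recurs in single plaques defeats all three. This can happen, although the slender evidence gives neither a rate nor a cause, and the widening of host range is a deduction. So far, one can say only that a stock of one morphotype, possibly containing several phages, cleared three strains.

The phages would differ in their genomes, and the procedure follows from that.

1. The DNA must represent the particles tested, so treat the assayed stock with nuclease before extraction and sequence it deeply.
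2. An unexpected genome must be able to emerge, so assemble all clean reads de novo and inspect every viral contig. Each separate circular genome with its own terminase, portal and capsid genes counts as a phage. Compare coverage and check unmapped reads, because abundances may differ. If one genome explains essentially all viral reads, accept one phage within the detection limit and proceed to step 5.
3. A plaque may contain several members, so test several fresh plaque lysates with primers specific to each genome. Propagate and resequence those with one marker, or report co-occurrence if the markers stay linked.
4. The host might supply a member, so seek integrase, repressor and excisionase genes and apply the same primers to uninfected cells.
5. Clearing need not mean replication, so require plaques on dilution or an increased titer for each strain. For mixtures, use specific quantitative PCR to calculate final copies divided by inoculated copies for each genome. A ratio clearly above one identifies a member that multiplied.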